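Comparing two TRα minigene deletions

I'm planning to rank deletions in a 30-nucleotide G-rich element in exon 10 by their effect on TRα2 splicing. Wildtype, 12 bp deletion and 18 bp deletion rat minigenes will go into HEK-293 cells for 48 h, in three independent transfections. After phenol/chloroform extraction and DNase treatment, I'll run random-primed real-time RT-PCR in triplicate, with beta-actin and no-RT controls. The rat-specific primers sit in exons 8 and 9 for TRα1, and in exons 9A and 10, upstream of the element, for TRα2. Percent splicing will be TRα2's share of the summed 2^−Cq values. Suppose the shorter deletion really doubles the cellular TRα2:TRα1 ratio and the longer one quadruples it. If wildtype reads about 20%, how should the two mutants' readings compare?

Summing 2^−Cq values treats the two transcripts as equally well copied and amplified, which they may not be. However, both deletions lie outside the amplicons, so every construct yields the same two PCR products. A constant detection bias multiplies every TRα2:TRα1 ratio by the same factor, changing the absolute percentages while preserving the fold changes and order. Imperfect efficiency has a modest effect too: at 90%, a true fourfold change reads about 4.5-fold.

A construct-specific bias would matter more. The G-rich element could fold and impede reverse transcriptase arriving from downstream, so deleting it might improve cDNA yield. Random priming reduces that dependence, because cDNA can also start between the element and the amplicon. Some inflation is possible, but reversing the ranking would require a greater than twofold recovery advantage for the shorter deletion over the longer one, which is unlikely.

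It is also worth confirming that your exon 9 primer lies beyond the 9A splice donor, as a TRα1-specific primer should. Within 9A it would count both isoforms and compress the differences, although the order would still hold.

A wildtype reading of 20% corresponds to a measured ratio of 1:4. Doubling that gives 1:2, and quadrupling it gives 1:1. You should therefore see about 33% for the 12 bp deletion and about 50% for the 18 bp deletion, correctly ranking the longer one as stronger. Report the isoform ratios alongside the percentages, since the ratios show the twofold and fourfold effects directly.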